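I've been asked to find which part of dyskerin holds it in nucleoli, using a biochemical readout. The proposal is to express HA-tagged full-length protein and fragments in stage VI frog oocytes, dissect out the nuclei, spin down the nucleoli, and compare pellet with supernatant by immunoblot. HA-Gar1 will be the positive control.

Switching to a blot doesn't change what the protein has to do, which is join nucleoli that were finished before I injected. Gar1 manages that, but tagged dyskerin doesn't detectably accumulate, probably because its sites are taken and rarely open up. I could get a perfect control and no specific dyskerin signal in the pellet, even at full length. I'll express it in embryos, where it does accumulate, and confirm by HA staining after gastrulation that my full-length version is nucleolar. Fragments and fractionation can wait until that works.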